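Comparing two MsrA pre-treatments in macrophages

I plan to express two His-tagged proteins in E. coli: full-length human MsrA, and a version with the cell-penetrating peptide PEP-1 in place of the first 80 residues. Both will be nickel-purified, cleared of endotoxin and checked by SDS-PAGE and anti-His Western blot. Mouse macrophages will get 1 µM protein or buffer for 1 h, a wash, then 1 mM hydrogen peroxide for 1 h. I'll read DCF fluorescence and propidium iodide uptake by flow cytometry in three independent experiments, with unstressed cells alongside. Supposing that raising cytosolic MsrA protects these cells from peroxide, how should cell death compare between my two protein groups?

Let's draw the two proteins and ask two things of each: can it reach the cytosol, and can it reduce methionine sulfoxide once there? We need both for protection.

Full-length MsrA should be active if it folds properly, but it is a roughly 26 kDa protein with no dedicated delivery peptide. Could macrophages take it up anyway? They certainly drink their medium, but most of that cargo stays in endosomes and goes to lysosomes. After one hour at 1 µM and a wash, we'd expect little added cytosolic activity.

Now we draw the PEP-1 version and mark what we've removed. The mitochondrial targeting sequence accounts for only about the first 23 residues. Cutting 80 takes us into the catalytic domain and through the conserved GCFWG motif, whose cysteine, at about position 74 in human MsrA, attacks the sulfoxide. The C-terminal cysteines we've kept only recycle that cysteine and cannot replace it. We've also removed part of the core fold, so the protein may aggregate. Even with excellent delivery, we'd be delivering a dead enzyme. The gel and anti-His blot could look fine, because they report size, purity and the tag.

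Could the inactive protein still soak up peroxide through its methionines and cysteines? We have 1 µM protein before washing against 1 mM peroxide, so scavenging would be negligible.

We should therefore expect similar propidium iodide uptake in the two protein groups, both close to buffer plus peroxide, with no MsrA-dependent fall in DCF fluorescence. One protein lacks access and the other lacks activity, so this would say nothing against protection by cytosolic MsrA. To test that, we should fuse PEP-1 to full-length MsrA or remove only the targeting sequence, confirm reductase activity and cytosolic delivery, and include a catalytic cysteine-to-serine fusion as the inactive control.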